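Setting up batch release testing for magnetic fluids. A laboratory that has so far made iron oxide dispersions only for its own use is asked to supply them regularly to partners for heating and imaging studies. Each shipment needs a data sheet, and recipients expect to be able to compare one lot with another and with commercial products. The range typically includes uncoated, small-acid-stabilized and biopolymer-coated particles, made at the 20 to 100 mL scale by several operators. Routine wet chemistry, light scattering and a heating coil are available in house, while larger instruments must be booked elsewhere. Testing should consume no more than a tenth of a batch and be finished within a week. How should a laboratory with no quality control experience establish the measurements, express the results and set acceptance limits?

Start with a few fixed procedures and let your own lots set the limits.

1. Reserve 2 mL per lot, including a retained sample, and reuse the heating aliquot.
2. Report iron by phenanthroline (mg Fe/mL), pH, and Z-average and polydispersity in a specified diluent, with triplicate standard deviations.
3. Report blank-corrected heating in W/g total Fe, stating concentration, frequency and calibrated field. Add intrinsic loss power for low-field comparisons.
4. Include a commercial control every run, and compare operators on one lot.
5. Set provisional limits per product, perhaps ±10% for iron and ±15% for size and heating. After 10 to 20 lots, use the mean ±3 standard deviations, provided partners can tolerate that spread.
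6. Book TEM, magnetometry and relaxivity initially and after process changes, listing these as typical values.
7. Warm citric acid can leave much of the iron as complexes or fragments that barely heat. For each such lot, also report heating per gram of magnetic oxide (mass from the fluid's high-field moment extrapolated to zero field, divided by a stated core magnetization).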